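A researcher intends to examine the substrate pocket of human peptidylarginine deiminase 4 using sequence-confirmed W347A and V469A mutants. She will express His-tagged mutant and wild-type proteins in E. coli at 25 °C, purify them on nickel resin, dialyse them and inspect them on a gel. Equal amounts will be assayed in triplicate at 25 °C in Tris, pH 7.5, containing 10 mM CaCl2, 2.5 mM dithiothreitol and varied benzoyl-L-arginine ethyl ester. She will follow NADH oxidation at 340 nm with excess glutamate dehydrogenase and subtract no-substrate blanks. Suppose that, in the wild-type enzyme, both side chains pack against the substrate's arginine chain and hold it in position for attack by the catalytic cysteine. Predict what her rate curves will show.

PAD4 converts the substrate's arginine to citrulline and releases ammonia. Glutamate dehydrogenase, supplied with 2-oxoglutarate, consumes one NADH per ammonia, so the blank-corrected fall at 340 nm measures turnover. The calcium activates PAD4, and dithiothreitol keeps its catalytic cysteine reduced.

Replacing tryptophan or valine with alanine removes part of the wall that positions the substrate. Could the substitutions instead unfold the enzyme? A gel would not reveal that, but these are single changes lining a pocket in a large protein, expressed and assayed at a mild 25 °C and recovered in soluble form. Global unfolding is unlikely, and the lost contacts already predict low activity.

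The wild type should give a roughly hyperbolic curve of rate against substrate concentration. Both mutant curves should lie far below it, with much lower kcat/Km. Because positioning affects catalysis as well as binding, extra substrate should not restore the wild-type rate. W347A, the larger deletion, will probably be near the blank, and V469A may also be too slow for separate Km and kcat estimates.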